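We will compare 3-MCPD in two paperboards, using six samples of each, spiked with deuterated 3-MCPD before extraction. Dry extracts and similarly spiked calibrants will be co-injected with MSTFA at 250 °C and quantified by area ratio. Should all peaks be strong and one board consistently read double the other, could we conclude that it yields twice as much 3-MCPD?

Reviewer's comment: A reaction is being driven hard here, and forcing a step past its optimum reduces the product. Bacterial extracts likewise make less protein after excessive sonication, possibly because interfering debris is released. A hot inlet can lower chloropropanol response, probably by expelling MSTFA before it has reacted. Laboratories disagree on this, so anyone short of signal should check by scanning around 100 °C.

To mislead this comparison, however, the loss would have to change the area ratio. The deuterated analogue reacts and transfers alongside the analyte, so both peaks shrink together, and strong peaks leave sensitivity out of the question. The conclusion would stand. Keep the inlet at 250 °C, calibrate as proposed, and report the difference with its uncertainty.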